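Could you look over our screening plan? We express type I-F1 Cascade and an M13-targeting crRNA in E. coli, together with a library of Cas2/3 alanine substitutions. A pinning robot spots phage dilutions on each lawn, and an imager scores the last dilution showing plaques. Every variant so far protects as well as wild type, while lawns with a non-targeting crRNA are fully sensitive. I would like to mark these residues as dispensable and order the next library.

Hold the order, because your screen may give the same score to an empty vector. Type I-F1 Cascade can suppress M13 with no Cas2/3 present. Your non-targeting lawns cannot expose this, since they lose binding and degradation together.

First, pin phage onto lawns expressing the targeting crRNA alone, with Cas2/3, with Cascade, and with both. If Cascade alone matches the full system, the images say nothing about those residues.

Then give the robot a different job. Transform each variant, wild type and the Cascade-only strain with a multicopy plasmid bearing a fully matched protospacer and PAM, and separately with a non-target plasmid. Spot serial dilutions on agar containing inducer and selection for every plasmid. Divide non-target by target colonies per microgram, in at least three independent experiments.

Cascade partly interferes with plasmids too, so credit each variant only with its excess over the Cascade-only ratio. Before scaling up, make sure wild type exceeds that baseline by clearly more than replicate scatter. Confirm interesting variants with purified proteins, since colonies report degradation indirectly.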